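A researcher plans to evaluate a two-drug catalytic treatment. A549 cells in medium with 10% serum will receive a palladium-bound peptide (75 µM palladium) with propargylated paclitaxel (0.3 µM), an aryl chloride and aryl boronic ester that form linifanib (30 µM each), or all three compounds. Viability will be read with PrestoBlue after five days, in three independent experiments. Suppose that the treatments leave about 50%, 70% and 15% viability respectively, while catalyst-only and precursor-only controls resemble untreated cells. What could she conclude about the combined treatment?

Her controls indicate that neither catalyst nor precursors do much alone, so the activity is reasonably attributed to the products. If the two treatments acted independently, she would expect 0.50 multiplied by 0.70, or 35% viability. The observed 15% is less than half of that.

I would ask whether the building blocks simply increase paclitaxel release. With linifanib's effect unchanged, paclitaxel alone would have to leave about 21% viability instead of 50%, requiring roughly twice the exposure or more. Hydrophobic pockets that concentrate the prodrug near palladium seem an unlikely cause, since 10% serum already supplies tens of micromolar albumin to bind these compounds. The boronic ester could also reduce palladium to a more active form, but the culture already contains reductants, and coupling competes for the same metal. A contribution is possible, but nothing here suggests that it dominates.

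The other limit is the benchmark. With steep dose-response curves, two partly effective doses can beat the independence prediction through ordinary dose additivity. A Hill slope of about three would suffice here, so single concentrations cannot settle the type of interaction.

She can conclude that the combined treatment is substantially more effective than either alone and exceeds the Bliss independence prediction, most likely because the catalyst makes both drugs in the same culture. That is consistent with synergy. To claim pharmacological synergy between paclitaxel and linifanib specifically, she should measure both products by LC-MS in the single and combined treatments and test the authentic drugs in a dose matrix around those concentrations.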